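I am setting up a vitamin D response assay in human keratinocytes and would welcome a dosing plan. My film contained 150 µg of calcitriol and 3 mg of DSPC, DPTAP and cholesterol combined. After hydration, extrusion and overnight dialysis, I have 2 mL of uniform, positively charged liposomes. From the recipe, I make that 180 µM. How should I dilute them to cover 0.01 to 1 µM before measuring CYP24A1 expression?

Your stock is probably nearer 4 µM than 180 µM. DSPC liposomes with cholesterol hold on to only about 2% of their calcitriol through this process. Tight packing of the saturated chains may exclude the drug, although that explanation is untested. I would proceed as follows.

1. Remake the liposomes with DOPC in place of DSPC, unless your skin application needs a rigid membrane. Expect about 60% retention. Exchanging DPTAP for anionic DSPG will not help, and uniform particles are no reassurance, because size and zeta potential barely differ between good and poor loading.

2. Estimate the stock in µM as 2.4 × µg added × fraction retained / final mL. Your recipe predicts 3.6 µM with DSPC and 108 µM with DOPC.

3. Check the top dose. Reaching 1 µM would make the DSPC stock nearly 30% of the culture volume, whereas the DOPC stock would be about 1%. Confirm that your keratinocytes tolerate the accompanying lipid.

4. Keep a sample before extrusion and another after dialysis, and quantify drug and lipid by reversed-phase HPLC. Percent loading is 100 × final calcitriol concentration / pre-extrusion concentration, multiplied by final volume / starting volume if the volume changed. Low drug recovery with good lipid recovery means poor loading, while similar losses of both point to lost vesicles.

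5. Build each dilution series from that batch's measured content, since poorly loaded batches vary widely. Include empty liposomes at matching lipid doses and a free calcitriol series.

The retention figures rest on limited work from one laboratory, and a different cholesterol content, drug-to-lipid ratio or cleanup could shift them, so let your assay decide. Repeat it after storage, because stable size does not show that the drug has stayed inside.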